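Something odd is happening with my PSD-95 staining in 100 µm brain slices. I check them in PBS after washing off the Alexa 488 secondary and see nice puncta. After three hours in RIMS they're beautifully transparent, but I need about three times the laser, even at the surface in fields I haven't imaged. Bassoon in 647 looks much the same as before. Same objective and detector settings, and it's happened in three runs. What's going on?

Most likely the RIMS is dimming your Alexa 488. Standard RIMS is concentrated iohexol (Histodenz), which dims xanthene dyes such as Alexa 488, fluorescein and rhodamine, and more iohexol means less signal. Alexa 647 is a cyanine, which fits with Bassoon being spared. Loss in fresh fields argues against photobleaching, and loss at the surface with normal Bassoon makes refractive index mismatch unlikely.

The quickest test is to image one slice in PBS, again after RIMS, and once more after three 20 minute PBS washes, or overnight if recovery is partial. Keep all settings identical and compare puncta just below the surface, using fresh fields each time.

- If the signal returns, the antibody is still bound and the medium is suppressing the fluorescence. I'd change the medium or move PSD-95 to a cyanine such as Alexa 555 or Cy3, which both pair well with 647, and run the same comparison on one slice before committing the rest. Alexa 568 is another xanthene, so it may dim too.
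- If it stays dim, you may be losing antibody in the RIMS. Post-fix in 4% PFA for 15 to 20 minutes after the secondary washes, then rinse well before clearing.
- If a parallel slice stays bright in freshly made RIMS, blame the bottle, especially if all three runs shared it. Replace it, checking that the pH is around 7.5 and the refractive index about 1.46. Alexa 488 tolerates a wide pH range, so a small drift alone wouldn't explain this.

If you need to keep 488, try an iodine-free medium. At 100 µm you need little clearing, and 80 to 90% buffered glycerol with antifade is often enough, particularly with a glycerol objective. ProLong Glass is a better match for an oil objective, though slices this thick need a few days to cure. Your existing slices can be washed and remounted this way if the signal recovers.

If you need more clearing, OPTIClear uses less iohexol and makes up the refractive index with other solutes: 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine (all w/v), adjusted to pH 7 to 8 with HCl. It still dims 488 somewhat, so check your faintest puncta on a spare slice.

I wouldn't settle for tripling the laser, since bleaching through the stack can cost you the faintest puncta and bias your synapse counts. Whichever fix you choose, keep the medium and time before imaging the same across groups.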